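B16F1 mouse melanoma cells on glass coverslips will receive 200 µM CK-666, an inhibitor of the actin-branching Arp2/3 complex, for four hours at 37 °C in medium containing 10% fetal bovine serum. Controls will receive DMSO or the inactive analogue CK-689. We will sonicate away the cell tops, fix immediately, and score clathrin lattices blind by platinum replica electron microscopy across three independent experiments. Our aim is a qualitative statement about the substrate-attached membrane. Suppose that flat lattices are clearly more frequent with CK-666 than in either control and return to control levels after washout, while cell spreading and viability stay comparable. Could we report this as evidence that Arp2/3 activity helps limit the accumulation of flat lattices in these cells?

At 200 µM, could CK-666 be doing something besides inhibiting Arp2/3? The dose is high, but within the usual range for cells, and serum proteins are likely to lower the free concentration. DMSO controls for the solvent, while CK-689 covers much of the nonspecific chemistry. An analogue cannot exclude every other target, but recovery after washout and comparable viability make general damage a poor explanation. That seems sufficient for a claim worded as evidence.

Arp2/3 also builds lamellipodia, so could the cells simply retract and crowd existing lattices into less membrane? That would require a smaller footprint, and spreading is stated to be comparable. Four hours of inhibition might also change membrane tension or adhesion, but those would be routes by which Arp2/3 influences lattices. The proposed statement does not say that it acts directly on them.

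What about the glass and serum? Serum supplies vitronectin, which coats glass and engages integrins that stabilize flat lattices, and it contains growth factors that affect their turnover. These conditions set the baseline, but every group shares them. They cannot by themselves produce an increase that appears only with CK-666, and the claim is already confined to the attached membrane of these cells.

Could sonication create the difference? Besides exposing the membrane, it selects for well-attached regions and can tear away structures, and thinner actin could leave clathrin easier to see. But flat lattices lie tight against the substrate and are among the structures best retained, while their broad honeycomb is usually recognizable between overlying filaments. Branched actin tends to gather at their edges, so I doubt that uncovering them would explain a clear increase. Immediate fixation limits rearrangement, and blind scoring across three experiments guards against observer bias and one unusual preparation.

Yes, I would go ahead as planned. With those results, I am fairly confident that you could report evidence that Arp2/3 activity helps limit the accumulation of flat clathrin lattices on the substrate-attached membrane of B16F1 cells.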